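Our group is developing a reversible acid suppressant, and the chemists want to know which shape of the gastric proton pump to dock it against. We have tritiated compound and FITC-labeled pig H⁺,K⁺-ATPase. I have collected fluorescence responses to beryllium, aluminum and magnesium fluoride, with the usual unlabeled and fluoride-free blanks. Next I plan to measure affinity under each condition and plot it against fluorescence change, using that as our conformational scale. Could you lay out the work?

Fix the scale first by taking aluminum fluoride off it. That mixture can produce a large, apparently nonspecific loss of FITC emission, while real responses are only about 7–8%. One false extreme among three points would dominate your plot and could send the chemists after a nonexistent shape. Your blanks offer no protection, because dye and complex never meet in them. Showing inhibition would not validate the trace either.

1. Stir labeled membranes at about 7 µg/mL in potassium-free buffer with 1 mM MgCl₂, pH 7.0, at 37 °C. Use 495 nm excitation and 515 nm emission.
2. Anchor the comparison with true E2P by adding 5 mM MgCl₂ and 5 mM phosphate. Expect roughly 8% brightening, half complete in about 20 seconds.
3. Give a fresh sample 1 mM BeSO₄ and 4 mM NaF. It should brighten about 7% within seconds.
4. Give another 5 mM MgCl₂ and 10 mM NaF. It should dim about 8%, with a half-time near 70 seconds. Follow at least seven half-times.
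5. Adjust for dilution and drift, calculate 100 × (plateau − baseline)/baseline, and compare direction and magnitude with E2P.
6. Check that half-times agree within about twofold with inhibition or phosphorylation. Use p-nitrophenyl phosphate for activity, as labeled enzyme cannot bind ATP.
7. Test each complete mixture on free dye and denatured labeled membranes, monitoring pH. Any response signals interference. Direct attack on the dye is unproven, and lower aluminum doses need their own tests. Accept one only if it passes both checks and fully inhibits. Do not subtract the quench, since free and bound dye may differ.
8. Measure tritiated compound binding to unlabeled enzyme in all four states, subtracting nonspecific binding. Aluminum belongs here, because radioactivity counting does not depend on FITC.
9. Choose the docking template from those affinities and the corresponding structures. Fluorescence cannot tell you whether the luminal gate is open to your compound.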